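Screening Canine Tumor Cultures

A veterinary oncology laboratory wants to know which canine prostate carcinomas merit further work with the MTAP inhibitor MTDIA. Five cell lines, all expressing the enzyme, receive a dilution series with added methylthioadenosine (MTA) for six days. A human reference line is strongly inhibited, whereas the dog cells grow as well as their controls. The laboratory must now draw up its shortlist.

Discarding the unaffected lines is customary, but it assumes that they respond as quickly as the reference. Slow responders, perhaps protected initially by extra MTAP, can reach nanomolar IC50s by day 12. Treat for at least 12 days with 0, 10 and 20 µM MTA, renewing everything every 48 hours and replating to sustain growth. Every four days, find the dose that halves cell yield relative to MTA-only controls. This timing rests on a few human lines, so continue while canine IC50s are falling. Reject only lines that remain unaffected throughout.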